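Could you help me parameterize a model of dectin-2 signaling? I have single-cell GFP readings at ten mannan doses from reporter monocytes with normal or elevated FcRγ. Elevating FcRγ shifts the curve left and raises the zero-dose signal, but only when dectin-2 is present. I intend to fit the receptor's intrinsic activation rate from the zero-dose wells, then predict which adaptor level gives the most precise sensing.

Hold off on fitting that rate, because your zero-dose cells are probably responding to the culture's own glycans, which would inflate it. Culture them for about 48 hours in 25 mM mannose, 25 mM galactose or normal medium, then read GFP after a 16-hour mock stimulation. If only mannose lowers it, while sparing an unrelated pathway, add an endogenous ligand term. Treat the remaining signal as an upper bound on intrinsic activity. Then rank adaptor levels by channel capacity, the maximum mutual information between dose and GFP, since a left-shifted curve can accompany less precise sensing.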